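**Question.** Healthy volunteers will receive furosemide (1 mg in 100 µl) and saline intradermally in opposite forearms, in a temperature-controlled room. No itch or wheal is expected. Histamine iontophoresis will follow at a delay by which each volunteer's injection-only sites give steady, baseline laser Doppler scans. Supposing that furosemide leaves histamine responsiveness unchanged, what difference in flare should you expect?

**Model answer.** Drifting room temperature could alter skin perfusion, but here it is controlled.

The design resembles those in which a treatment is presumed inactive because it causes no symptoms. That goes wrong when the signs require more than the activity does, as itch requires sensation and a wheal requires leakage. Without either, saline can produce about 3 cm² of early flare and this dose can double it, possibly through unfelt nerve activation. Reports vary, so that background needs checking by imaging.

For it to be missed, however, symptoms must be standing in for blood flow. Here the delay is set by Doppler scans of the injections alone, so the check is already built in and their flare has subsided.

Expect a difference near zero. Apply histamine as planned, threshold each site at its baseline mean plus two standard deviations, and compare areas within volunteers as usual.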